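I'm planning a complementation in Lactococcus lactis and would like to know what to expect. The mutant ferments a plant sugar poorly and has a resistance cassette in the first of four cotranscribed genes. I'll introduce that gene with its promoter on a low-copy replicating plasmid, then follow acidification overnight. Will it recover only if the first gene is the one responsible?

Best answer: Notice that the copy you add has a near twin in the chromosome. When a spare can splice itself into the original, it may reconnect whatever lay beyond the break, making the intervention broader than intended.

Your cassette may silence three transport or metabolic functions, or whatever else those later genes encode. Integration could revive them while leaving resistance intact. Acidification might then recover even if the first gene contributes nothing.

Single-gene replicating plasmids can restore downstream expression in a cellulose-degrading bacterium, probably by recombination and sometimes in every clone. For Lactococcus this is a suspicion to test. Run RT-qPCR on the later genes in your fermentation cultures, comparing wild type, mutant, empty vector and complemented clones. Check those clones by Southern blot for integration and by PCR from outside the cloned region for repair. Recovery with the later genes still off would show that the first suffices.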